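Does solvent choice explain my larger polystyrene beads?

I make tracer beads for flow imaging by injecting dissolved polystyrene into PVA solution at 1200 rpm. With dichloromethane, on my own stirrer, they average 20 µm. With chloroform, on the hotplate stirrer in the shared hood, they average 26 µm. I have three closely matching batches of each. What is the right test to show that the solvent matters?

Most people would run a t-test, then dismiss the equipment by reasoning that diameter scales as 1/rpm and no dial could be that far off. Neither move isolates the solvent. The test compares two combinations of solvent and stirrer, and the dial does not measure delivered agitation. Two models at identical settings can give diameters about a third apart, which would cover your entire gap. Your matching batches would all carry that bias.

Make three dichloromethane batches on the shared hotplate, with the vessel, bar and needle you used for chloroform, and size at least 200 beads. Compare solvents there, and keep that recipe as a reference for future hardware changes.

If you need both instruments, run both solvents on each and fit log(mean diameter) = solvent + stirrer + interaction, using one row per batch. Check the solvent effect within each stirrer, reporting it separately if it differs.

Meanwhile, state that both factors changed. Evidence is too slim to assume that hotplates make larger beads, so only your own repeat can settle it.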